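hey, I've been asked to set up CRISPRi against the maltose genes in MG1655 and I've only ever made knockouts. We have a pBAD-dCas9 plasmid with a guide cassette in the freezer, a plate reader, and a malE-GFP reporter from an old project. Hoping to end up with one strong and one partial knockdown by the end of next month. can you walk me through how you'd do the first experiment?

I'd start by testing four guides against malE plus a non-targeting control, using your reporter to pick one strong and one partial knockdown. First, sequence both plasmids and check that their origins and markers are compatible. Your guides must target sequence present in both the reporter and the chromosome, so find out how much of malE the reporter contains.

Choose 20-base spacers next to an NGG PAM. For strong repression, put one over the promoter and one that pairs with the non-template strand early in the transcribed region. For partial repression, try one on the template strand and a copy of a strong guide with a mismatch or two. Weaker guides are usually more reproducible than low arabinose, which can give a mixture of on and off cells in MG1655. Allow two weeks for cloning.

Start without arabinose, since pBAD can leak enough dCas9 for a strong knockdown. The usual 0.2% may itself turn down the maltose genes through catabolite repression, leaving too little signal to tell strong guides from partial ones. Leak varies with plasmid, strain and medium, so this first plate will tell you whether yours is enough.

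Grow three colonies per strain overnight in M9 with 0.4% glycerol, 0.2% casamino acids and antibiotics. Avoid glucose, which represses both pBAD and the maltose genes. Dilute 1:100 into 150 µL per well and add 0.2% maltose after about two hours to turn the reporter on. Include medium blanks, a strain without GFP and a control without maltose. Shake at 37 °C and read OD600 and GFP (about 485/515 nm) every ten minutes overnight. While you're cloning, run this with the reporter alone to check that it still responds to maltose.

Compare background-subtracted GFP per OD at the same mid-log density. I'd aim for under 10% of the non-targeting control for strong and 30 to 60% for partial. If everything represses too well, add mismatches. If every guide is weak, check guide orientation, then titrate arabinose up from a very low dose, accepting only doses that preserve the non-targeting control's maltose response.

Confirm your two winners by RT-qPCR and growth on maltose as the sole carbon source. Unlike an in-frame knockout, targeting malE also knocks down malF and malG downstream. If you want the whole regulon turned down, target the activator malT instead.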